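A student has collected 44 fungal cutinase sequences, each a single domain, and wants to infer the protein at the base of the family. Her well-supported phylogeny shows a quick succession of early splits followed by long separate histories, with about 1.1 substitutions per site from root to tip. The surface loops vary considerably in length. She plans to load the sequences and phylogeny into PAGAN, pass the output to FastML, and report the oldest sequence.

**1. What is she likely to get wrong by running this plan straight through?**

Her root may contain wrong residues and be too long, even while younger ancestors come out well. In divergent, indel-rich families with short internal branches, a correct guide tree improves most PAGAN and Clustal Omega reconstructions but can considerably worsen those near the root. The reason is not established.

Excess length is a problem with most aligners. When homologous residues are split into separate columns, the extra columns probably become spurious ancestral residues. This underalignment appears more harmful than overalignment, which merges unrelated residues.

**2. What should she do instead?**

She should first confirm tree height, tree shape and gap frequency from a preliminary alignment, and locate her target node. At her depth, an indel rate approaching 0.05 per substitution makes the aligner important.

Her main alignment should come from MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to recover roots better than phylogeny-aware programs. Several alignable domains would call for E-INS-i (`--genafpair --maxiterate 1000`). She should avoid default FSA.

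She should make a second alignment with PRANK and supply her phylogeny, because PRANK benefits at every depth. If she must keep PAGAN, it should build its own guide tree for this target.

She should then run marginal reconstruction with likelihood-based indel inference on each untrimmed alignment, always using her trusted phylogeny at this stage.

**3. How can she judge the answer?**

Positions where the ancestors disagree are uncertain, and an ancestor much longer than its rival or the living cutinases is suspect. Alignment length cannot stand in for that check.

These recommendations rest on a narrow range of simulations. To settle a close choice, she can simulate sequences on her tree with plausible indel rates, run each pipeline, and align each inferred root to the true one:

Accuracy = 1 − (extra residues + missing residues + mismatches) / pairwise alignment length.

She should score the root itself, since averaging over nodes hides failure there.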